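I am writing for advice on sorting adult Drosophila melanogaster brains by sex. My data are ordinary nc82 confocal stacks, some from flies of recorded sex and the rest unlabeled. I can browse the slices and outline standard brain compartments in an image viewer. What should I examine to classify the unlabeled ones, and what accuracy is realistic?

Skip the outlining and examine the protocerebrum by eye. Its most informative regions do not follow compartment boundaries, and they distinguish the sexes more strongly than the commonly used antennal lobe glomeruli.

Use part of your labeled set to learn the male pattern in single slices at corresponding depths. Start with the broader ring around the mushroom body peduncle, the heavier arch above the central complex, and the enlarged lateral junction connecting them. Add the larger pars intercerebralis region at the dorsal midline. Treat DA1 as a secondary clue. None of this requires registration.

Nearly 100% is realistic. In combined volume, these regions put the sexes roughly six standard deviations apart, assuming similar spread in each. Ideal accuracy for separation d is Φ(d/2), where Φ is the standard normal cumulative distribution, and Φ(3) exceeds 99%.

Evidence that people achieve this by eye is limited to one laboratory, so score your remaining labeled stacks blind before tackling the unknowns. Repeated errors should send you back to check your landmarks, the dorsal surface and antibody penetration.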